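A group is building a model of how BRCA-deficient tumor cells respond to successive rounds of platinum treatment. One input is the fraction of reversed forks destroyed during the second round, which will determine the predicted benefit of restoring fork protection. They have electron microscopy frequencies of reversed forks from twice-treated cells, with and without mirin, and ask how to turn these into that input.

Let F be the reversal frequency without any degradation, and d the fraction lost. In a simple snapshot model, the observed frequency is R = F(1 − d).

If mirin blocks all degradation, its sample gives M = F + S, where S represents additional reversal caused by the inhibitor. The tempting estimate is therefore:

1 − R/M = (Fd + S)/(F + S).

Any positive S inflates this estimate, even when d is zero. Earlier treatment can elevate PRIMPOL repriming, and mirin suppresses detectable gaps and may redirect those forks toward reversal. Redirection is unproven, but S cannot be assumed to vanish. Two measurements cannot fix three unknowns.

Instead, measure reversal P without mirin in identically treated, isogenic BRCA-proficient cells. Their forks are protected, so P approximates F, giving d ≈ 1 − R/P. Include singly treated cells to see whether pretreatment lowers formation.

Proficient cells adapt more weakly, so this can still overstate d. Check degradation independently on matched fibers. Mirin-sensitive shortening supports a substantial loss term. Intact tracts, more internal gaps and reduced P support lowering F instead, leaving little extensive degradation for restored protection to prevent.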